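Seeing few cortical neurons fire when a brain slice's thalamic input is gently stimulated, one might conclude that few can be driven directly. But the current was kept low to avoid network bursts, probably started by a few excitable cells, and most direct targets need more. A stimulus fitted to the most responsive elements makes the others seem unreachable.

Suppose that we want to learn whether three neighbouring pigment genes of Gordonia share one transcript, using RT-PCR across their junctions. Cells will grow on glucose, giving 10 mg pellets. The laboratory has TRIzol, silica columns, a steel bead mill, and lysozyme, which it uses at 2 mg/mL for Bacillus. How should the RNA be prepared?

One option comes with a strength set by a sensitive organism, and a trial at that strength can exclude it unfairly. The Bacillus dose is the gentle current, and Gordonia may well be the silent but capable neuron. Rejecting the enzyme would leave steel beads, which usually damage whatever RNA they release, so a long shared transcript could be missed.

Despite its mycolic acids, Gordonia is dependably lysed by enough lysozyme, the amount being an empirical finding. Resuspend each drained pellet in 100 µL at 40 mg/mL, omit detergent, and incubate for one hour at 37 °C. Continue with the silica kit, because TRIzol at this stage does not deliver intact RNA. Finish with DNase, and test each junction with and without reverse transcriptase.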